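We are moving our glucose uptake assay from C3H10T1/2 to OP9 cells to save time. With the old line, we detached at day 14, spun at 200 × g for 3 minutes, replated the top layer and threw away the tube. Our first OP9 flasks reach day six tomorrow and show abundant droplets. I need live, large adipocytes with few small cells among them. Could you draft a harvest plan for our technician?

The switch to six-day OP9 is what catches my eye, because your routine could throw those adipocytes away. Expect them in the pellet, mixed with all earlier stages at about 7–40 µm, with many exceeding 35 µm. C3H10T1/2 can give a floating layer, as can human marrow stromal and mouse ear mesenchymal cultures, but why cultures differ is unknown.

First, have your technician hold back a well-mixed portion before centrifuging. This shows what the flask contained.

Second, spin gently and inspect the pellet, liquid and surface for nucleated cells rich in lipid. Nothing goes into the waste before this inspection.

Third, count and measure cells in the pellet and the held-back portion, concentrating on those over 30 µm. A shortfall calls for another look higher in the tube, both for cells and for free lipid suggesting breakage. OP9 pelleting rests on qualitative evidence, so complete recovery is not assured. Recheck whenever the line, induction time or medium density changes.

Fourth, identify mature cells by both diameter and droplet morphology. Dye alone will also pick out many small cells.

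Fifth, choose the purification. Should a layer float, harvest and wash it, remembering that other adipocytes may remain below. If they pellet, or you want a defined size, use deterministic lateral displacement, which steers large cells aside through a micropillar array and should lose fewer than one in ten. Avoid conventional fluorescence sorting, where you could lose around half the large cells at 10 psi and virtually everything over 30 µm at 20 psi.

Finally, calibrate the device with your own OP9 cells. Start with 42 µm gaps and a one-fifteenth row shift for a cutoff near 19 µm. Filter the feed and keep it stirred. The output will be about forty times more dilute, so concentrate it with a gentle spin before replating.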